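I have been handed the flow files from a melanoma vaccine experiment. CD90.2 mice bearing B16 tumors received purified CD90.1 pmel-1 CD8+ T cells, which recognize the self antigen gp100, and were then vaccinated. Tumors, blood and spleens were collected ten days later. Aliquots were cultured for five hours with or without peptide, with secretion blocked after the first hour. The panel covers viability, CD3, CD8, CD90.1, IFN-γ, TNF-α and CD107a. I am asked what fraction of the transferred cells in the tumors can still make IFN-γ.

A T cell can need more receptor, or a better-fitting one, to hold a tetramer than to respond to hours of abundant peptide. Soon after vaccination against a self antigen, T cells in tumors may therefore escape tetramer staining while still making some IFN-γ. If my total came from a tetramer, it could be too small, and dividing by it would flatter the cells.

Here, though, I identify the population by CD90.1. The antibody finds that marker regardless of T cell receptor density or affinity, and I read it in the same tube as the cytokine. Every producer I count really is a member of my denominator. The ordinary fraction is right, and I will calculate it as usual.

1. I will gate live single cells and then CD90.1-positive T cells, leaving the CD3 and CD8 boundaries wide enough for cells that dimmed during stimulation.
2. I will set the IFN-γ threshold on the matching culture without peptide and check that each sample has enough donor events for a stable percentage.
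3. For each culture, I will calculate 100 × (CD90.1-positive, IFN-γ-positive events) / (all CD90.1-positive events). I will then subtract the value without peptide from the value with peptide.
4. I will plot tumor, blood and spleen together for each mouse, using the mouse as the replicate. Spleen is worth having because circulating cells can be partly impaired in animals with tumors.
5. Among the producers, I will compare IFN-γ brightness, TNF-α coproduction and CD107a exposure across tissues, since a feeble producer still crosses the positive threshold.

I will report the result as the percentage of recovered donor cells that make IFN-γ in response to this peptide dose. It answers the question I was given, and the denominator needs no adjustment or second counting assay.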